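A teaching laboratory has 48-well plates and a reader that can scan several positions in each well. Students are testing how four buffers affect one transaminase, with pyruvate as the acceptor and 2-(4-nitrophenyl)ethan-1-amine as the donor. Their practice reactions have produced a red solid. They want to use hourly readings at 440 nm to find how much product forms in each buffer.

1. Why not resuspend the solid and read it?

The suspension is opaque, so its absorbance is only semi-quantitative.

2. What should the students do instead?

They should apply clear adhesive film and shake the plate inverted, with liquid touching the adhesive. The solid collects there as a transparent layer. Each hour, they turn the plate upright, read through the film and invert it again. This plate format needs its own leak test and calibration with fully reacted pyruvate.

3. May they change the film between readings?

No. It carries the accumulated signal, so later results would be too low.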